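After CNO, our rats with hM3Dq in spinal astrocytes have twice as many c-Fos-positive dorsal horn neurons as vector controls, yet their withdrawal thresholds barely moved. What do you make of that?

Most likely the astrocytes did activate dorsal horn neurons, but not in a way your withdrawal test captured. c-Fos reflects accumulated activity in many cell types, so doubling it needn't lower thresholds. Assuming the controls also received CNO and identical handling, I'd consider these explanations in order:

- You may have missed the behavioral window. c-Fos protein peaks one to two hours after activation and can outlast a brief effect. Test at 15, 30, 60, 120 and 240 minutes.
- The activation may be in the wrong place or too sparse. Map c-Fos and the receptor by segment, side and lamina. Plantar testing mainly probes the medial L4 to L5 dorsal horn, so retarget if that area is spared.
- The assay may have little room to move. Baselines near the filament cutoff, or already low after surgery, can hide changes. Confirm that your tester detects capsaicin hypersensitivity.
- The recruited neurons may be largely inhibitory. Costain for Pax2, and compare with Lmx1b for excitatory cells. If you gave CNO under anesthesia, move this to the top. Without touch and movement in the first minutes, astrocyte activation appears to favor inhibition, and thresholds can stay flat after waking. Check by dosing awake and letting the rats move freely.

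Start with the sections you already have, then run the time course blind, adding brush and heat tests and video of spontaneous licking. Collect future c-Fos tissue without prior paw testing, which can itself induce it.

If targeting and assay both hold up with awake dosing, I'd accept the dissociation and ask whether CNO enhances the response to a mild sensitizing stimulus.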